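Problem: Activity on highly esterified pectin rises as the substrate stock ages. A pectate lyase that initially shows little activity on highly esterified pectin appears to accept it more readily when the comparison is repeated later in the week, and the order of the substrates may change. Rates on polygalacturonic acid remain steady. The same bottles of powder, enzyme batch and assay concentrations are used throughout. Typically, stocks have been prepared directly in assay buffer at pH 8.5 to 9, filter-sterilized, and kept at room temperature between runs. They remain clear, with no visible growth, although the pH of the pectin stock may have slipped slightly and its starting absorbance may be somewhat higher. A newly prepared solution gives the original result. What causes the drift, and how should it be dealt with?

The pectin is losing its methyl esters in the alkaline stock. At pH 8.5 to 9 and room temperature, they hydrolyze appreciably over hours to days, creating the unesterified stretches that pectate lyase prefers. By the end of the week the enzyme is seeing a less esterified substrate, so its rate rises and the ranking can change. Polygalacturonic acid has no esters to lose and stays steady.

The newly freed carboxyl groups explain the slip in pH. The higher starting absorbance comes from a parallel reaction, nonenzymatic beta-elimination, which cleaves esterified chains and produces the same kind of unsaturated ends measured at 235 nm. Filter sterilization prevents neither reaction.

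Discard the aged stocks, since readjusting the pH will not restore them. Dissolve pectin in water or weak buffer at about pH 4 to 5, and either prepare it daily, refrigerate it for a few days, or freeze single-use aliquots. Avoid autoclaving and prolonged heating. Bring it into alkaline buffer only just before the assay, with the same short equilibration for every sample, and check that the final mixture reaches the intended pH. Include an enzyme-free blank for each substrate, bearing in mind that this corrects for background elimination but not for the pectin becoming a better substrate. In long sessions, make the working mixture afresh for each plate or set of runs.

To confirm the cause, split a fresh solution, hold one half at pH 4.5 and the other at pH 9 for two or three days, and assay both under identical conditions beside a new preparation. Only the alkaline half should gain appreciably in activity. Measuring released methanol provides direct evidence if needed. If rates creep upward within an assay, shorten the read or lower the temperature or pH.

Repeat any specificity comparisons that used aged stocks. The low activity on fresh, highly esterified pectin is the result that reflects the enzyme's real preference.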